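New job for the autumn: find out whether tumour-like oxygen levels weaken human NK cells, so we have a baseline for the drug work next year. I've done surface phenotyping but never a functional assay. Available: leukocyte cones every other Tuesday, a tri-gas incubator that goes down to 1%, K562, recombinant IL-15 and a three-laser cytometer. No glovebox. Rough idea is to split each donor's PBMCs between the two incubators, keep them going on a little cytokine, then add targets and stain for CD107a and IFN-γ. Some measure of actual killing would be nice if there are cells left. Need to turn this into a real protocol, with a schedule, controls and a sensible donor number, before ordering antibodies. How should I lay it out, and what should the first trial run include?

I'd run paired three-day cultures, seeding Tuesday and assaying Friday. Plate whole PBMCs at 2 million/mL in RPMI with 10% FBS (one lot) and 1 ng/mL IL-15, at 1% oxygen or in air. Freeze the spare cells. By day 7 the CD107a gap can close and the IFN-γ gap reverse, probably in part because NK cells in air divide and lose cytokine output.

On Friday, mix 500,000 PBMCs with 100,000 K562 and anti-CD107a in duplicate round-bottom wells. Add monensin and brefeldin A after one hour, and stop at five. Stain for viability, CD3, CD56 and CD16, then intracellular IFN-γ. Include unstimulated and PMA/ionomycin wells in both arms, plus FMOs for CD107a and IFN-γ.

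Without a glovebox, cells reoxygenate quickly, so equilibrate medium overnight, handle plates fast and return them to their own incubator for the challenge. Reserve cells for killing, which can be impaired despite normal CD107a. Incubate dye-labelled K562 for four hours at PBMC:target ratios of 40, 20 and 10 to 1, counting dead targets against target-only wells at each oxygen level.

Make the first trial two donors, with antibodies titrated beforehand, all controls, live NK counts and a division dye added before seeding. Assay on days 3 and 7 (feeding on Friday) to confirm the timing in your hands, and compare 1 with 10 ng/mL IL-15, since low doses may starve cells and high doses may mask suppression. Look for roughly 10 to 30% CD107a in air.

Then fix the conditions and run eight to ten donors, analysed as pairs, which should detect a large effect.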